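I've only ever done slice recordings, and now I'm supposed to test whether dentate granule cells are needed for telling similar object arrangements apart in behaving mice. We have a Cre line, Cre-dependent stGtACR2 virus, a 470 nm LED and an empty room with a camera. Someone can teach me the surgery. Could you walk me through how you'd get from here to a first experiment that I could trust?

Get the behaviour working first, since silencing means little until normal mice can do the task. Set up a 40 cm arena at about 20 lux with wall cues. After several days of handling and habituation, give mice ten minutes with two identical objects, then a five-minute test an hour later with one moved. Pilot shifts of roughly 5 to 25 cm, and choose the smallest reliably detected shift and an easy one.

Meanwhile, inject a few mice and wait four weeks. Check that expression is confined to granule cells, then use your slice skills to confirm that light blocks spiking for the intended duration without triggering spikes at onset.

For the experiment, implant 200 µm fibres bilaterally just above dorsal dentate, in about 12 opsin and 12 fluorophore-only Cre mice. You'll need patch cords, a rotary joint and a power meter. Measure output early, because LEDs couple poorly into thin fibres, and aim for 1 to 3 mW per tip.

Habituate to the tether, then illuminate during sampling to test encoding. Run both shifts in each mouse, days apart, with fresh objects and counterbalanced order. Score sniffing blind, set exclusions beforehand and verify placement.

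I'd trust a deficit that is significantly larger for the small shift, with normal total exploration. Failure at both suggests a broader spatial memory problem.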